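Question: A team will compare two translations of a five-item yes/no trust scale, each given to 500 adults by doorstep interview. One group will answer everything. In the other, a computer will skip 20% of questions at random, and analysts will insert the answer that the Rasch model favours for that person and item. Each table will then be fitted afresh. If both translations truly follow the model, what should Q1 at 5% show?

Model answer: Although distrustful people might be expected to withhold more answers, these skips are made by computer and are unrelated to trust. The important difference is that one table contains only observations, while the other includes values derived from its own contents. Selecting the most probable value erases the minority outcomes that a stochastic model predicts, and their absence is itself a departure from the model.

The fully answered translation should be rejected about 5% of the time. In the other, inserted answers follow a step where Q1 expects a gradual curve, so rejection should occur somewhat more than half the time. The team is likely to blame a translator for the analysts' work.

Inserting the favoured answer causes false rejection even with random skips, and a fresh fit does not absorb it. The team should fit the second group's observed answers by marginal maximum likelihood, which lowers false rejection to around a tenth. Alternatively, for people who answered more than half the items, it can sample missing answers from their Rasch probabilities, keeping everyone else's observed answers. That holds rejection close to 5%.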